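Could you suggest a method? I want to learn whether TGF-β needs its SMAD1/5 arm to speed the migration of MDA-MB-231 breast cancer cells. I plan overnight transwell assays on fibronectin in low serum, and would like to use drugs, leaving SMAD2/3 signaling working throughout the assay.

Your conclusion will rest on a drug producing a true zero, and suppression often stops short of that. Bacterial T7 promoters, for example, keep expressing even under saturating repressor. If your inhibitor leaves enough signal to support migration, you will wrongly dismiss SMAD1/5.

The obvious choice, 1 µM LDN-193189, carries that risk. It eliminates BMP-induced SMAD1/5 phosphorylation but only part of the response to TGF-β, perhaps because the inhibited receptor ACVR1 still brings SMAD1/5 to TGFBR1. Combine it with 0.125–0.25 µM SB-431542, which clears the rest and largely spares SMAD2. Include each drug alone, and blot an hour after stimulation. Take into your transwells the lowest SB-431542 dose at which the pair leaves phospho-SMAD1/5 at baseline and phospho-SMAD2 near its usual height.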